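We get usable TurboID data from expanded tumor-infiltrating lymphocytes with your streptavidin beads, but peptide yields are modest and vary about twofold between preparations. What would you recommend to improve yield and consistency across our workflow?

We would start by matching protein input and removing free biotin thoroughly, then titrate the beads. Modest yields are normal for these small cells, and twofold variation often arises before capture. These are starting conditions, in order of priority.

1. Standardize the cultures. Harvest at the same interval after stimulation and feeding, aim for over 85% viability, and record the percentage expressing TurboID. Sort if that varies widely.
2. Fix the labeling pulse. Compare 10, 30 and 60 minutes with 50 µM biotin, then keep the shortest giving strong enrichment over your control. If all are weak, compare 50 and 500 µM for 2 hours or longer, since expanded T cells can need more biotin and time with UltraID, although TurboID may differ.
3. Remove free biotin, which competes for the beads. Wash cells four or five times in cold PBS, and desalt the lysate if capture remains incomplete.
4. Equalize input. Lyse in RIPA with nuclease and fresh protease inhibitors, working cold because these cells are rich in granzymes. Load a fixed amount by BCA, ideally 1 to 2 mg.
5. Titrate the beads. Try 25, 50 and 100 µL of slurry per mg overnight at 4 °C. Use the least that depletes the biotinylated signal, since excess adds background and streptavidin peptides. Keep to one lot and resuspend before each withdrawal.
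6. Keep washing and digestion uniform. Wash with RIPA, 1 M KCl, briefly with 0.1 M sodium carbonate and 2 M urea, then with ammonium bicarbonate in a fresh tube. Reduce, alkylate and digest overnight with 0.5 to 1 µg trypsin, with shaking.
7. Limit peptide losses. Use low-binding tubes, pool two bead rinses with the digest, and desalt on small C18 tips.

To locate the variation quickly, process one lysate in triplicate and blot the input and flow-through with streptavidin. Agreement between replicates points to the cultures, labeling or lysis, while disagreement points to capture onward. Measure peptides fluorometrically, since absorbance is unreliable at these amounts.

If cells are limiting, DIA acquisition usually gives more complete data, while TMT suits matched comparisons. Judge improvements by reproducible enrichment over controls, because extra peptide can simply be background.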